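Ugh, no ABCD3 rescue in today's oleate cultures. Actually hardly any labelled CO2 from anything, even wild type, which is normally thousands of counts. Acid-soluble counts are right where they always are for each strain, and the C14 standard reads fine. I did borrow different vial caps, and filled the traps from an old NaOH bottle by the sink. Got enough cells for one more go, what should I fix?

Fix the CO2 trapping, by replacing both the caps and the NaOH. Normal acid-soluble counts say the cells oxidized the substrate, and the standard clears the counter. Leaky caps are my first suspect, followed by the old NaOH, which absorbs CO2 from air and loses capacity. Go back to your usual caps with new septa, and make fresh NaOH at your protocol's strength, typically 1 to 2 M.

Before spending the cells, acidify a known amount of C14 bicarbonate in sealed vials in the hood, trap as usual and compare with an aliquot added directly to NaOH. You want roughly 90% recovery. If it's low, check the seal and that the mixture gets below pH 2. If the direct aliquot also reads low, check for cloudy or separated cocktail, which a sealed standard won't reveal. Without bicarbonate, at least submerge capped vials in warm water and look for bubbles.

Today's CO2 numbers say nothing about rescue, but compare ABCD3 with empty vector in the acid-soluble counts. If those match and you're testing ATP import by octanoate oxidation, your remaining oleate cells will probably be negative too. Oleoyl-CoA appears to compete with ATP for ABCD3, masking rescue even after washing. In that case, use them to start fresh precultures, then grow all strains overnight on 2% ethanol without oleate or Tween 80 (an oleate ester).

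On the real run, inject acid through the septum, keep it out of the trap and collect overnight. Include wild type, empty vector and a cell-free blank, and keep the acid-soluble fractions as your fallback.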